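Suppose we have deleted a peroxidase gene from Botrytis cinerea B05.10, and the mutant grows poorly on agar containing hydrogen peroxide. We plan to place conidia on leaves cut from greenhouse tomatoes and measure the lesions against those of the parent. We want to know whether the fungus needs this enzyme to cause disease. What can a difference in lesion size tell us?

Each lesion arises from a particular strain meeting a particular leaf:

lesion size = baseline + strain + host + (strain × host) + run + plant + error.

Subtracting parent from mutant on the same plant cancels baseline, host, run and plant, leaving strain + (strain × host), plus noise. One host cannot separate these terms, however often you repeat it.

The interaction matters here. B05.10 mutants impaired in detoxifying reactive oxygen species lose little or no virulence on detached tomato, yet show stronger defects on attached bean, Nicotiana benthamiana and Arabidopsis, chiefly when they lack SOD1. Whether species or detachment is responsible remains unsettled.

Separating the terms therefore requires several hosts:

1. Inoculate mutant and parent on all four simultaneously, using ungerminated conidia at 100,000/mL.
2. Do three runs, with five plants per host and at least three inoculations per plant and strain.
3. Measure lesions at 60 hours, fit the model and estimate the mutant's deficit on each host.

Call the peroxidase dispensable on these hosts only if the mutant matches its parent on all four.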